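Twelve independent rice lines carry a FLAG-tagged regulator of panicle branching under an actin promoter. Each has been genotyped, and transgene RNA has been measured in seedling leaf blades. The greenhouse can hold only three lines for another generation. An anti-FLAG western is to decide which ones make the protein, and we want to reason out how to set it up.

Sample where the native gene is most active, which here probably means young panicles. The reason follows from how a band arises.

Let m be transcript abundance, s the translation rate per transcript, and k the protein's degradation rate constant. Protein abundance P follows dP/dt = sm − kP, so at steady state P = sm/k.

A constitutive promoter raises m, but k can differ between organs. Where k is large, P can fall below detection despite plentiful RNA. A blank leaf lane therefore cannot disqualify a line.

A regulator plausibly lasts longer where it normally works. That premise has only limited, qualitative support, so first blot panicles and leaves alongside nontransgenic counterparts. Then compare all twelve lines at one stage in a tissue giving reliable bands.

The equation also suggests a test for blanks, which is to lower k while translation continues. Incubate the stable line's leaf protoplasts with 50 µM MG132 or DMSO alone, sampling at zero, two and four hours. An MG132-dependent band implicates the proteasome. Inhibitor added during grinding can only preserve whatever P remained at harvest.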